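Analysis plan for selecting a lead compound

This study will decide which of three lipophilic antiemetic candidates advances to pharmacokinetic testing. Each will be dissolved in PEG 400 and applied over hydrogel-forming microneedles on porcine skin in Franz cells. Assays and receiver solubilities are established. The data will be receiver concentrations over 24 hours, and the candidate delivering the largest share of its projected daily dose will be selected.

The ranking is meaningful only if arrays remain inserted, because they swell with skin water and scarcely at all in the vehicle. Loose permeable weights will not be used, since early needle withdrawal can create zeros that demote a good candidate.

Each array will be pressed in for 30 seconds inside a 0.5 mm spacer that accommodates swelling. A rigid open grid will be clamped between spacer and donor, after which 1 mL of formulation will be added. Because failure rates are not established, a pilot will verify retention and spacer fit.

Before assay results are seen, every cell will be scored for swelling, embedding and methylene blue puncture pattern. Cells showing only an imprint and unswollen needles will be classed as retention failures, reported by candidate and repeated. Low values from swollen, embedded arrays will be kept.

Cumulative delivery will be corrected for withdrawn samples, compared with needle-free controls and divided by projected daily dose. Candidates will be ranked on the mean ratio, with confidence intervals, and a sensitivity analysis will include the failed cells.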